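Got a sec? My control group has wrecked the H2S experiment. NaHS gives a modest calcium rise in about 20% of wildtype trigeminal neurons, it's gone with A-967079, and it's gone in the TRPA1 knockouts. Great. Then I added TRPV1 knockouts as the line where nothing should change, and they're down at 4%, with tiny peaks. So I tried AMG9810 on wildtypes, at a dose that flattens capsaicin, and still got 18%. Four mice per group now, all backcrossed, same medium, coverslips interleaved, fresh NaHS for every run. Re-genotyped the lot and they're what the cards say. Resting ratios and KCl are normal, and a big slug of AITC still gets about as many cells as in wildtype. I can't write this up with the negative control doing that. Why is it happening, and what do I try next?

Your control may have found something real. My best bet is that TRPA1 is less sensitive in neurons lacking TRPV1. AMG9810 blocks the channel briefly, whereas the knockout removes it for life, and saturating AITC can hide the resulting deficit. The effect varies between labs and agonists, even weak ones, so it needs checking for NaHS.

There are three explanations worth considering:

1. TRPV1 protein supports TRPA1 function without needing to conduct. The two are coexpressed and can interact.
2. The knockouts have less TRPA1 per cell, through developmental adaptation or reduced surface delivery, perhaps because ongoing TRPV1 activity helps maintain it.
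3. The line carries another difference, since backcrossing leaves donor DNA around the targeted locus. Littermates from heterozygous crosses control for colony drift, but excluding linked DNA takes a rescue or an independent knockout.

Next, run AITC at about 1, 3, 10, 30 and 100 µM in wildtypes, TRPV1 knockouts and wildtypes with AMG9810. Use separate coverslips, and compare amplitudes as well as responder counts. Cinnamaldehyde is a useful cross-check because high AITC also activates TRPV1. A rightward shift or smaller peaks only in the knockouts would show a general TRPA1 deficit.

Also try sensitising TRPA1 through PKA and PLC, with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes before NaHS. Compare treated and untreated wildtypes and TRPV1 knockouts, with treated TRPA1 knockouts for background. Even partial recovery, if A-967079 blocks it, would show that TRPA1 can answer NaHS without TRPV1.

If the AITC curves show a deficit, measure Trpa1 by qPCR or RNAscope, remembering that normal RNA doesn't rule out less surface protein. Then restore TRPV1 in knockout cultures. Rescue that survives AMG9810, present throughout expression, would strongly support a role for the protein itself.

If the curves overlap, the defect is more specific to sulfide. Try sodium trisulfide at roughly 1 to 30 µM, since polysulfides account for much of the action of NaHS on TRPA1. A normal response would point to altered sulfide oxidation or clearance in the knockouts.

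You can write this up without settling the mechanism. The response requires TRPA1, survives acute TRPV1 block and is reduced in TRPV1 knockouts. Report all three, with the mouse as the replicate, and let the AMG9810 experiment carry the argument that TRPV1 channel activity isn't needed during the response.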